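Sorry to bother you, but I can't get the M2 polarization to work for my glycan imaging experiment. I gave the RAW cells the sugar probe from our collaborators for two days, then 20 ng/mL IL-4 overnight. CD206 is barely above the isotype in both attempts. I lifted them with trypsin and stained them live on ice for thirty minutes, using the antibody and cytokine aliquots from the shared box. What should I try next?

My best bet is that you're losing an already weak signal. Trypsin can cleave CD206, much of the receptor sits inside the cell, and RAW 264.7 cells express it only modestly after overnight IL-4. I'd make the first three changes together.

1. Change the harvest and staining. Lift with cold PBS containing 5 mM EDTA for 10 to 15 minutes, scraping gently if needed. Use a fixable viability dye and Fc block, fix in 4% formaldehyde for 15 minutes, then stain and wash in saponin buffer. Keep an unpermeabilized portion if surface CD206 matters. Avoiding trypsin also preserves your labeled glycoproteins.

2. Use fresh mouse IL-4. Check the shared tube's label, since human IL-4 doesn't work on mouse cells, and repeated thawing costs activity. Confirm that the antibody recognizes mouse CD206, too.

3. Extend the treatment to 48 hours at 20 ng/mL, refreshing at 24 hours. Start with low-passage cells, sparse enough to finish below 80% confluence.

4. Check whether the probe interferes. This is less likely, but easy to test by running probe and vehicle cultures, each with and without IL-4. Judge induction against the matching unstimulated cells as well as the isotype.

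The quickest way to separate failed polarization from failed detection is qPCR for Arg1 and Mrc1 on spare wells at 24 hours. If both rise, concentrate on the staining and titrate a fresh antibody. If neither rises, suspect the cytokine or cells. If they rise only without probe, lower its concentration or polarize before labeling.

Should CD206 stay weak despite good Arg1 induction, use arginase 1 staining as your marker, or move to bone marrow-derived macrophages, which polarize more convincingly and make a good antibody control.

Since your goal is imaging, grow a few coverslips alongside and fix, permeabilize and stain them in place. That bypasses harvesting and lets you see CD206 and the glycan signal in the same cells.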